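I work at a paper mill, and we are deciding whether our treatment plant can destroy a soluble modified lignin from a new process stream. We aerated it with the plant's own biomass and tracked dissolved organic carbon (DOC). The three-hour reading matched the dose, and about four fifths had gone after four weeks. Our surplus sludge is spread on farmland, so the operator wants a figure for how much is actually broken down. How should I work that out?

Your readings cannot separate carbon that was oxidized from carbon that will travel to the fields. Partly altered lignin could bind to biomass days after that first sample, so describe the present result only as removal.

Repeat the incubation in sealed respirometer bottles, taking initial and final DOC from those same bottles. Use washed sludge, aerated overnight, at 100 mg/L with 25–40 mg/L lignin carbon. Include replicates, blanks, a reference and a toxicity control, each with a pressure sensor and sodium hydroxide trap. Headspace oxygen must cover the whole dose plus 1–1.3 mg per mg solids. Hold them in the dark at a steady 22–25 °C for 28 days.

Because lignin has no exact formula, use 100 × (test oxygen uptake − blank uptake)/measured chemical oxygen demand of the dose. Give the operator that figure as the biodegradation under test conditions. If it is below 60% and far below DOC removal, analyse the solids for residues. The procedure is unstandardized and late sorption is only a possibility for your material, which this pairing lets you check.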